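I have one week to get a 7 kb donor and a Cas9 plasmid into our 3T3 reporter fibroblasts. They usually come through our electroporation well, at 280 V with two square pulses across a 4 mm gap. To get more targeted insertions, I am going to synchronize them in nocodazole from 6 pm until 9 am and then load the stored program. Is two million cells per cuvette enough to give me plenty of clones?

Lower the voltage first, to about 235 V. Overnight nocodazole sensitizes fibroblasts, so your stored program could kill most of those two million. Try arrested cells at 210, 235 and 280 V, measure next-day survival relative to an identically treated and seeded unpulsed sample, and pick the setting giving the most live transfected cells.

Synchronizing helps insertion only slightly anyway. Giving untreated cells 70 µg/ml nocodazole in the cuvette at 280 V, then plating drug-free, may help severalfold. Experience varies between labs, so verify that against a DMSO-only cuvette.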